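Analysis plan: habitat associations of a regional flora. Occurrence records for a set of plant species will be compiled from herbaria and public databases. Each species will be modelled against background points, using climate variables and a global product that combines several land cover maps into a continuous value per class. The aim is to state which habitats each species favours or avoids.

Because the product combines several maps, its values express agreement as well as cover. Reading them as percentages could make plants in poorly classified places appear to avoid most habitats.

We will first tabulate response directions for important classes across all species, flagging cases where contrasting classes fall and none rises.

The central check will be a map of certainty, C = max(p1, ..., pK), where each p is a land class score. Open water will be excluded and classes dropped from the models retained. We will view C alongside suitability and compare presences with the background distribution, since no threshold is established.

Where suitable sites have low C, we will make no claim of preference, avoidance or edge use without field records or independent, finer imagery. Positive responses to plausible classes at high C will be interpreted normally.

Finally, we will refit with climate only, and with canopy structure replacing land cover, comparing predicted area, overlap and AUC. The size of any bias is unknown and the replacement is unproven, so these refits will serve as sensitivity checks.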